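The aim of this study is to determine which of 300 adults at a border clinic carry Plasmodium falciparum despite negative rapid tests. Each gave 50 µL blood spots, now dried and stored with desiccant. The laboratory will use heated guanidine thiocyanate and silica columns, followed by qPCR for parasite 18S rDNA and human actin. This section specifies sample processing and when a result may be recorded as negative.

Lysis will last one hour at 65 °C, followed directly by purification. Extending it overnight can eliminate a faint parasite signal even as actin strengthens, so actin alone will never validate a negative. A blank and a spot containing 2,000 parasites/mL will accompany every extraction. We will record negatives only if that spot yields 18S and the blank does not, and will otherwise extract again. Because this timing lacks field validation, we will first check it in duplicate on three or more weak positive spots, judging by parasite Ct.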